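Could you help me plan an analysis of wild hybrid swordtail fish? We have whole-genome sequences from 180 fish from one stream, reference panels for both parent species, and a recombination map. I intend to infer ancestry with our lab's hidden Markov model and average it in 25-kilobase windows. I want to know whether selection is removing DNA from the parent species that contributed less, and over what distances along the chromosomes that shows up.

Most people would correlate that one map with recombination, which leaves the program's errors mixed in with the biology. For Neanderthal ancestry in Europeans, programs agree well above several megabases and weakly at tens to hundreds of kilobases. If yours behaves similarly, you could report a software pattern as selection. One young swordtail hybrid population shows a weakly positive fine-scale correlation, but that too could be error, and the dependable scale for these fish is unsettled. Find your own as follows.

1. Run a second program on the same fish. For each, calculate frequencies from mean posteriors and from thresholded calls.
2. Interpolate the maps and recombination onto an even grid, and apply the maximal overlap Haar wavelet transform.
3. At every scale, correlate the maps with one another and with recombination. Weight chromosomes by length, and drop each in turn to estimate uncertainty.
4. Before interpreting any negative fine-scale correlation, see whether your programs create one in hybrids simulated without selection on your recombination map.

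Go forward where the programs agree and the recombination relationship holds across maps. If some scales fail, begin by trying conclusions that leave them out.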